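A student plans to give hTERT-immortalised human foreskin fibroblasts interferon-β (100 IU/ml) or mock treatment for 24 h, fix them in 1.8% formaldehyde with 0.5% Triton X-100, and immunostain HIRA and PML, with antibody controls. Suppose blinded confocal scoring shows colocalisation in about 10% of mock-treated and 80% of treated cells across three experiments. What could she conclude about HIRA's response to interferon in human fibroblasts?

She could conclude that interferon-β drives HIRA to accumulate at PML nuclear bodies in these human fibroblasts, raising the proportion of cells with colocalisation from about 10% to 80% by 24 hours.

The effect is large, repeated across three experiments and scored blind, with controls for the antibodies. Both groups were fixed and permeabilised identically, so the difference is attributable to treatment.

Might immortalisation make the cells unrepresentative? For that to overturn the conclusion, telomerase would have to create an interferon response that ordinary fibroblasts lack. However, hTERT maintains telomeres without disabling p53 and Rb as viral oncoproteins do, and such fibroblasts generally retain interferon signalling and normal PML bodies. The mock-treated cells share the same background and show little colocalisation. Immortalisation even helps by limiting replicative senescence, which itself sends HIRA to PML bodies. The line is therefore a reasonable model, and she can report interferon-induced recruitment of HIRA to PML bodies in human fibroblasts, naming the cells, dose and time used.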